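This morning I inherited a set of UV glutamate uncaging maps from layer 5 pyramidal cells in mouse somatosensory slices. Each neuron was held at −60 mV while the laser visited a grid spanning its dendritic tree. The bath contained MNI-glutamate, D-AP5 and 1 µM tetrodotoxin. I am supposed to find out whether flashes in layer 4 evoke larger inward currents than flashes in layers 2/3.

Before averaging, I should ask whether anything makes one layer read artificially low. In uncaging maps of synaptic input, it can. The flash fires parvalbumin interneurons early, and they apparently prevent nearby excitatory cells from spiking. For those maps, I would want halorhodopsin to silence the interneurons around each flash.

These slices were in tetrodotoxin, though. Neither interneurons nor excitatory cells could fire, so there were no presynaptic spikes to suppress. My currents come from glutamate acting directly on the recorded neuron's receptors. Silencing parvalbumin cells would reveal nothing extra.

I will therefore analyze the maps in the usual way. I will subtract the pre-flash baseline, measure the peak of the immediate inward current, and average repeats at each site. Then I will group sites by layer and compare them within each cell. I should check that laser power and series resistance were stable, and remember that distant dendritic currents are attenuated on their way to the soma. I will describe the result as a map of direct glutamate responses.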